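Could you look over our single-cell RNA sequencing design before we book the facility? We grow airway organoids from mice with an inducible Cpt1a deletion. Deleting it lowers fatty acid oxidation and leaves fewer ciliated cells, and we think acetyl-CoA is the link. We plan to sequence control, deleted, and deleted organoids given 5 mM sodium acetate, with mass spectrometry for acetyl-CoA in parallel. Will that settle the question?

Add control organoids given acetate, and postpone the mass spectrometry until you have scored them. Acetate or citrate at 5 mM can itself prevent airway differentiation, even after pH adjustment, possibly by feeding back on fatty acid oxidation. You could restore acetyl-CoA, see no recovery, and discard a correct hypothesis.

1. Pilot all four groups by qPCR in at least three independent cultures. Match sodium and pH, and keep day 0 RNA to demonstrate marker induction.

2. Look at acetate alone first. Using mean log expression, let V be control, I deletion, S acetate alone, and B deletion plus acetate. Your rescued fraction is (B − I)/(V − I), and the best you can expect is roughly (S − I)/(V − I). If that approaches zero, the rescue is uninformative at any sequencing depth.

3. If acetate suppresses markers, titrate down and retry at a harmless dose. Only then measure replenishment. There may be no dose that achieves both.

4. Independently, restrict cytosolic acetyl-CoA in undeleted organoids from the start of differentiation. Use 2 mM benzenetricarboxylate against SLC25A1 and, separately, 60 µM SB204990 against ATP citrate lyase. Both starting doses are unvalidated. Count mature cells around day 10.

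5. Verify depletion through histone acetylation, since ACSS2 can compensate from acetate. If ciliation looks normal, try knockdown of either target or BMS-303141 before believing it. Normal differentiation with confirmed depletion weighs against a cytosolic shortage, whereas a defect in healthy cells is consistent with one. The mitochondrial pool remains untested either way.

6. If you cannot reproduce the defect, examine other outputs, such as protein glycosylation, which can fall while ATP holds steady. N-acetylglucosamine can restore glycosylation but has not been shown to restore differentiation.

Cytosolic blockade can reduce ciliation, though labs report mixed outcomes, and the acetate warning rests on limited evidence. Let your pilot establish what holds in your organoids.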